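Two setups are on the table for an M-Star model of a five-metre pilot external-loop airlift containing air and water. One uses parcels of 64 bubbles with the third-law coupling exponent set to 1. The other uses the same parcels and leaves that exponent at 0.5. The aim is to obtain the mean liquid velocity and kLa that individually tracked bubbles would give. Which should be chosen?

Most people would keep 0.5 and check kLa, which barely changes. But circulation comes from force. If one bubble exerts F, then 64 exert 64F. Their parcel exerts 64^n × F, only 8F at n = 0.5, and roughly half the velocity is lost. Matching the force requires 64^n = 64, so n = 1.

Industrial models may need 0.9 for stability, with no promise of full recovery, and realism must be judged from measurements. Here, choose 1, keep parcels small, and verify velocity separately from kLa against individual tracking.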